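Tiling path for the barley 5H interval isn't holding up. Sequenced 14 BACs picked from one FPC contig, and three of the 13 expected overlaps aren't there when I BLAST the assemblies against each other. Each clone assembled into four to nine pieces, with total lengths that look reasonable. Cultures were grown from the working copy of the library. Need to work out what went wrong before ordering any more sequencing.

My best bet is that one or two sequenced clones aren't the ones that were fingerprinted, through a picking error or a contaminated working plate. I'll first check where the breaks fall, since one wrong internal clone removes two adjacent overlaps.

- To test identity, I'll digest each assembly in silico and compare it with the stored fingerprint, or refingerprint the culture if the sizes are hard to match. A mismatch means streaking from the master plate and testing several colonies.
- If the clones are right, FPC may have made a false join through barley repeats or a chimeric clone. I'll look for Q clones and thin coverage at each break and rebuild at a cutoff several orders of magnitude stricter. False joins sharing many bands can survive both this and the DQer, so with capillary fingerprints I'd still suspect a contig with about 20% or more Q clones. That sign may not hold in barley, so I'll check with the alignment below and split where it shows a false join.
- The overlaps may instead be tiny, absent between true neighbours, or lost in assembly gaps. I'll locate the vector junctions, search the neighbour's raw reads with those insert ends, and add a bridging clone where needed.

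The quickest overall test is aligning all 14 repeat-masked assemblies to the Morex reference. A lone clone landing elsewhere suggests a wrong clone, a block landing elsewhere means a false join, and everything in order on 5H points to small gaps.

Before ordering more, I'll confirm each replacement against both neighbours by PCR with low-copy primers. If nothing bridges a gap, I'll rescreen the library with those primers.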